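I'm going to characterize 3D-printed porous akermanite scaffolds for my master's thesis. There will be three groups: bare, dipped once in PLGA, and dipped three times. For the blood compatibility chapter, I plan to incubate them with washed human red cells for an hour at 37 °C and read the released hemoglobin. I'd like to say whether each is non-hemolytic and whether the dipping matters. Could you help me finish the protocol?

Measure hemolysis at 24 hours as well as at one, and compare your groups on the later result. Akermanite that looks harmless after an hour can go on to lyse many cells, roughly a third when bare and a fifth with PLGA, though your loading may shift those figures.

Prepare separate triplicate tubes for each time, with about 90 mg of scaffold and a fixed volume and concentration of cells in sterile isotonic buffer. Each time needs its own untreated cells, water-lysed cells and cell-free scaffold blanks. Repeat with fresher cells if the untreated ones lyse appreciably.

Pellet the cells, respin the supernatant and note its pH. Take A as A541 − A700, minus the matching blank. With controls from the same time, hemolysis (%) = 100 × (A_sample − A_untreated)/(A_lysed − A_untreated).

Also incubate dilute lysate for 24 hours with and without each scaffold. If a scaffold lowers that signal, count intact cells instead.

Put both times in your chapter, and let the 24-hour values answer whether dipping matters.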